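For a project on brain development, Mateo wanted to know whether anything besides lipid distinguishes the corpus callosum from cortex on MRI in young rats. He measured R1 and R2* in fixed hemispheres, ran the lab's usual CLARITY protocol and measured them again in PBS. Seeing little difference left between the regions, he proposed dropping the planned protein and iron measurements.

Keep those measurements for now. Swelling during clearing, sometimes approaching threefold by volume, could be hiding non-lipid contrast even after PBS washes. Mateo should equilibrate the hemispheres in 47.5% 2,2′-thiodiethanol, check that both regions regain their earlier size, and image them again. For each rate and medium, he should divide the remaining callosum-minus-cortex difference by its baseline value, remembering that the solvent also changes relaxation. Contrast can partly return in aged human tissue, but that evidence is slim, and only his own scans can show whether young rats behave similarly.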